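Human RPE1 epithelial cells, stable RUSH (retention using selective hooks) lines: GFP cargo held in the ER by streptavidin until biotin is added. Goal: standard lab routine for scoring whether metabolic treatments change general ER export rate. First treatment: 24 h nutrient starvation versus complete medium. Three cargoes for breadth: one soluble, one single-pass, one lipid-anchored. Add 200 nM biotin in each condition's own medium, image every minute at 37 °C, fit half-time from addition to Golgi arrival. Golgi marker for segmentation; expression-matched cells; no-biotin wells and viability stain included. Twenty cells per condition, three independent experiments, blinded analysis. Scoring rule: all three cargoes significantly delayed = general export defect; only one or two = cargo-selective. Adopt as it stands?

The measured half-time spans biotin entry, displacement of cargo from streptavidin, ER exit and transport to the Golgi. It reports export only if release is fast, or at least equal between conditions.

Several alternatives are already covered. No-biotin wells reveal leakage, the viability stain excludes dying cells, and the Golgi marker follows changes in organelle shape. Expression matching limits differences in cargo load, while one-minute imaging resolves transport that takes tens of minutes.

Release remains untested. The planned 200 nM is two hundred times below the customary 40 µM. The bath contains ample biotin in total, but it must enter the cell. For illustration, hook sites at 1 µM averaged over the cell would require all the biotin in five cell volumes of medium. At this dose, entry should depend largely on the sodium-dependent multivitamin transporter, so filling the hooks could take a substantial part of the measured time.

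Starvation may alter that transporter's abundance or its driving sodium gradient. The two media may also differ in pantothenate, which competes for uptake, and in background biotin, which occupies hooks beforehand. Release could therefore shift in either direction with export unchanged.

All three cargoes share this step. Slower uptake could delay all three and be scored as a general defect, or reach significance only for the fastest and appear cargo-selective. Faster uptake could conceal a real defect. No-biotin wells cannot detect this, and replication and blinding would preserve the bias.

The routine should therefore not be adopted at 200 nM. Use 40 µM biotin in each condition's own medium, where release is expected to be rapid, and confirm for each new treatment and its control that a severalfold higher dose does not shorten the half-time. Apply the scoring rule only at a dose on that plateau.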